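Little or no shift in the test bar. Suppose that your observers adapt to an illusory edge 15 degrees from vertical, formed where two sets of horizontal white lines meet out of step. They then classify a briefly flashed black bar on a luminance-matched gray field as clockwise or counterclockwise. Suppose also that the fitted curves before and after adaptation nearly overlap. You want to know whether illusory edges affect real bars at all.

Check the test background first. Going from a lined adaptor to a blank test field weakens the aftereffect, even at equal mean luminance. Overlapping curves on gray therefore do not establish that the edge and the bar are processed separately.

To correct the design, take these steps.

1. Make a field of unbroken horizontal white lines with the inducers' width, spacing and luminance. Leave no offsets, and hence no edge.
2. Position the lines halfway between those of the adaptor, and draw the black bar on top.
3. Test each observer on this field and on gray, in counterbalanced blocks, collecting unadapted judgments on both.
4. For each field, find the angle that gives equal numbers of the two responses, and subtract the unadapted angle from the adapted one.

Expect a larger shift among the lines. It will still fall well short of a bar-to-bar aftereffect, so a modest value is no sign of a fault. Compare the two shifts within observers, and report the lined result next to the gray one.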